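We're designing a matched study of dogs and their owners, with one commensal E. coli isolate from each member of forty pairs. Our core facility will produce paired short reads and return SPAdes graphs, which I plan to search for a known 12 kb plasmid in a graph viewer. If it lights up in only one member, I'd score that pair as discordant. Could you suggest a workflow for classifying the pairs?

Ask the facility for the read files as well. SPAdes can leave an E. coli plasmid wholly out of the graph, and therefore the contigs, even when the reads hold enough to assemble it. Your viewer cannot display what was omitted, and a single omission makes a matching pair look discordant.

Accept the hits you see, and hold every blank isolate as unresolved. Clip adapters from its reads, trim at Phred 20, and run plasmidSPAdes in paired mode with default settings. Expect it to rescue around half of the dropped plasmids.

Next, align each predicted plasmid bin to the reference using QUAST. Recall is the aligned length over the reference length, and precision is the aligned length over the bin length. Accept a bin when 2 × recall × precision / (recall + precision) is at least 0.95.

Where none qualifies, map the reads to the reference, taking nearly full coverage that includes plasmid-specific regions as likely carriage. Score a pair as discordant for detection only when one member is positive and the other has good chromosomal depth with no coverage of those regions.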